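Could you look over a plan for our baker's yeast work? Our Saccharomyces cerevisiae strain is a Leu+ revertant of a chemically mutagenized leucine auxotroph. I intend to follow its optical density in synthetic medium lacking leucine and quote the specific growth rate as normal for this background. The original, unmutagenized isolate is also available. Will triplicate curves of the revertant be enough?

A Leu+ label usually comes from seeing colonies on a dropout plate, and a strain can make colonies while growing well below full speed. Your curves would record any such shortfall without revealing it as one. Pichia pastoris X-33, restored from a histidine auxotroph, grows more slowly when histidine is omitted from synthetic complete medium. Whether your revertant does likewise with leucine is an open question, so test it.

Grow replicates of the revertant and the original isolate, each with and without leucine. Read them often enough to distinguish lag from exponential growth, and take the rate from the straight portion of ln(OD) against time.

A gain confined to the revertant means it has a leucine limitation of its own. Equal gains suggest a general nutritional benefit, and no gain in either means leucine is not detectably limiting.

Supply leucine for the revertant's measurement unless it proves to make no difference. Because mutagenesis can leave other changes behind, quote the original isolate as normal for the background, and state the medium.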